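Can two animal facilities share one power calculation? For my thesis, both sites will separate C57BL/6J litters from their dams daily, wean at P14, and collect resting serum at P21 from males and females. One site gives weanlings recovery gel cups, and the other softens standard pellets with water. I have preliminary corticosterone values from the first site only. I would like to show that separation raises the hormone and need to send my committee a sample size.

They cannot share it as planned, because those foods make different treatments. On softened complete pellets, expect weight and resting corticosterone near control values. On low-protein, vitamin-free gel alone, expect lighter pups with higher corticosterone, perhaps partly from malnutrition. Even a heavily reduced version of your preliminary effect could be wrong for the second site, where the difference may be essentially zero.

1. Pick one diet for both sites according to your question. Pellets suit separation with adequate nutrition, with behavior or stress reactivity as a possible primary outcome. Gel has better support for a resting rise, but you must present it as combined separation and nutritional stress.

2. To reproduce the first site's conditions, match its product, formulation, quantity, feeding window and access to chow. Check current composition sheets, because manufacturers reformulate and some gels are complete. A documented schedule is one cup for up to four pups, or two for larger litters, changed every two to three days.

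3. Set humane endpoints that include failure to grow. Record rescue chow as a change of treatment, and never swap chow for recovery gel to improve growth.

4. Pilot separated pups on each candidate diet against normally reared controls, using several litters each. For 80% power at two-sided α = 0.05, you need about 16 × (SD/difference)² litters per group, where SD is the standard deviation of litter means. A difference equal to that SD requires about 16 litters per group. If the difference is close to zero, revisit the diet or outcome.

5. Add unseparated pups weaned early onto the same diet before crediting separation itself.

6. Graph corticosterone against weight for each diet and sex. Elevation restricted to underweight pups points toward nutrition without proving it. Normal values on pellets do not mean the procedure failed.

Your pilot matters because the evidence comes from one strain at P21 and treats littermates as independent. Responses may also differ by sex and gel formulation.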